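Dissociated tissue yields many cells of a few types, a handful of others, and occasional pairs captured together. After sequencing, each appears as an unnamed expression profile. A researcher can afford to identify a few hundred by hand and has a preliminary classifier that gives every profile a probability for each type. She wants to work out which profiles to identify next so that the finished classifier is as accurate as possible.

Familiar cells receive concentrated probabilities, so their entropy, H = −Σ p log₂ p, is low. Doublets, boundary cells and poorly learned types can split the probabilities, raising H. Entropy therefore cannot separate artifacts from valuable examples.

Random picks cover everything, landing in the top quartile one time in four. A band at the 75th percentile forfeits both breadth and that tail. This mechanism is untested, but would explain why such bands underperform random picks on cleaned data.

Hence she should remove doublets independently, label the ten highest-entropy cells, retrain, and repeat.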